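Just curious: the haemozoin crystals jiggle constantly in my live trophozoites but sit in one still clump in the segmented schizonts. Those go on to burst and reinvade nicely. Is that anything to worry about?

No, that's normal. In trophozoites, the crystals are suspended in the fluid of an active digestive vacuole, where they tumble constantly. As the schizont matures, haemoglobin digestion winds down and the pigment packs into one compact mass, which is left behind in the residual body at egress. A still clump surrounded by well-defined merozoites is just what a mature segmenter should look like, and the fact that yours burst and reinvade is the best evidence that they are healthy.

Stillness means more in a trophozoite, where crystals that stop moving can be an early sign of damage from a drug or too much light. That makes the jiggling a handy free health check during long movies: if it stops in the trophozoites you are filming but continues in a fresh field, turn the illumination down. The single tight clump is useful too, as a quick way to pick out schizonts that are nearing egress.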